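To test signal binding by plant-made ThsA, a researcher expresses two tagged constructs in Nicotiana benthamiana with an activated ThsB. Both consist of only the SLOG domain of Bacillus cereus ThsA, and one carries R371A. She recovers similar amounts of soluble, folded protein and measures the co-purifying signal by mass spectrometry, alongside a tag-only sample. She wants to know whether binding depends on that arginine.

Rejecting R371A as potentially autoactive would waste a valid comparison. Pocket mutations can unleash full-length ThsA in leaves, apparently by loosening SLOG's restraint on the NADase. These constructs have no NADase domain to unleash.

Recovered signal therefore equals background plus protein amount multiplied by retained occupancy. Rearranging gives occupancy = (recovered signal − tag-only background) / recovered protein, with amounts in moles. Calculate this for both constructs across replicates, as usual. A consistently lower value for R371A supports a role for that arginine in binding.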